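Dear student,

A quick look at a gene rescue in mutant mouse marrow can suggest that the added gene barely restores DNA methylation. Yet cells given an empty vector also recover partway, probably because culture keeps their remaining methylating enzyme abundant. When living cells do some of the experimenter's work, the control climbs and an effective treatment looks feeble. Keep that in mind as we turn to your plan.

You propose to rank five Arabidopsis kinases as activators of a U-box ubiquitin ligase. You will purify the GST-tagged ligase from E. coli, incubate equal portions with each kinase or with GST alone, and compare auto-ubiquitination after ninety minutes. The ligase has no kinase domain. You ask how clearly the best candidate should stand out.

Your GST sample corresponds to the empty vector, and the time spent inside E. coli to the time in culture. Bacteria have Ser/Thr kinases, which probably explains why a ligase can be phosphorylated and active as purified. We don't know how common that is. If it applies to yours, the differences among the six ladders may shrink, tempting you to discard a true activator.

The marrow researcher can judge rescue against a time-matched control. Yours is matched already, and might leave no room for a rise, so you need to lower it. Save some untreated ligase, and give the rest lambda phosphatase with 1 mM MnCl₂ for two hours at 30°C, alongside a mock. Repurify, then supply each kinase, or its dead version, with 0.2 mM ATP for an hour. Measure activity and phospho-signal per unit of tag in every sample, and rank the candidates by how much they restore to the stripped ligase.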